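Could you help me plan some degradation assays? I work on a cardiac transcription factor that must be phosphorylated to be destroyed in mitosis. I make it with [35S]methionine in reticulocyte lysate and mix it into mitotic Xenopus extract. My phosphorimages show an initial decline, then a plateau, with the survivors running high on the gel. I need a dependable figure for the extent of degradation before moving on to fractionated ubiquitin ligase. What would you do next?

First find out whether your substrate arrives with phosphates already attached. The lysate has kinases, and their work can speed the protein through a degradable intermediate state into a hyperphosphorylated, resistant one. Simply repeating your assay would reproduce that inflated plateau. The support for this comes from a single muscle factor, and protection has not been shown in cells, so measure the effect on yours.

During your next translation, equilibrate spin desalting columns, roughly 6 kDa cutoff, with 20 mM Tris-HCl, pH 7.5. Then make three aliquots: untreated, plain agarose, and agarose-bound alkaline phosphatase. Hold the last two at 37°C for 30 minutes, titrating the enzyme beads until only the fastest band remains. The plain beads control for warming and adsorption. Desalt all three, which removes free methionine and beads. Avoid soluble phosphatase, because it would follow your protein into the extract.

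Match the counts and the lysate fraction, since the kinases survive desalting. Start each reaction with 2 µL substrate and 18 µL of the same extract at 25°C, and take 2 µL samples from time zero through an hour. Include interphase extract and a proteasome inhibitor as controls. Run the inputs together, and confirm that lambda phosphatase reverses the shifts in immunoprecipitated material.

Your fraction remaining is the total of every band divided by that total at zero. If stripped substrate climbs more slowly and finishes lower, direct addition was underestimating degradation. If nothing changes, drop the extra step.

You can test the survivors by generating them with 1 µM microcystin and diluting tenfold into fresh extract. Reversible protection means they persist with microcystin but descend and decay without it.

Use one lysate lot, several extracts, and fixed calcium and EGTA. Finally, don't automatically dephosphorylate for your fractionated ligase, which may lack the kinases needed to restore essential phosphates.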